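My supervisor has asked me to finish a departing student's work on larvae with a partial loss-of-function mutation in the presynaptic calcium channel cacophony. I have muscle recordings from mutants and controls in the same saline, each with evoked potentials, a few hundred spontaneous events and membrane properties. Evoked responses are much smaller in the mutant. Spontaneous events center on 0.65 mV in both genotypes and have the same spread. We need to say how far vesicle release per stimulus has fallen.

A calcium channel mutant makes me pause over the denominator. With gain-of-function channels, terminals become hyperexcitable and minis can swell, probably because several vesicles leave together. Tetrodotoxin does not reliably cure that, and I would have to lower calcium until most stimuli failed and use the first evoked peak. But this allele reduces channel function, and its minis are the same size as those of controls. I have no reason to think they are anything other than single vesicles, so the existing recordings will do.

I will first drop cells whose resting potential or input resistance drifted. For each remaining cell, I will take the mean mini as q and the mean evoked amplitude as V, including any release failures as zeros. Then I will calculate m = V/[q(1 − V/D)], with D equal to the reversal potential minus the resting potential. The correction for nonlinear summation matters more in the controls because their responses are larger, and skipping it would understate the deficit. I will report mutant m as a fraction of control m.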